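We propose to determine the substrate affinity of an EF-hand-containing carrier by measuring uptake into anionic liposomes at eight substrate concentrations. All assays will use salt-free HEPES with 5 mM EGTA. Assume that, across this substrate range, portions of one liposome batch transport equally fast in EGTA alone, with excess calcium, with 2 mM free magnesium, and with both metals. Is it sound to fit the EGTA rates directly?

Transport in anionic liposomes can depend on cations regardless of any calcium sensor. Citrin in salt-free buffer behaves this way, so chelating its calcium without supplying magnesium can erase uptake. Our carrier, however, has full activity in EGTA alone, which means this assay is unaffected. A replacement cation would have nothing to restore. We will therefore retain the planned buffer, subtract protein-free background, and fit the initial rates to v = Vmax[S]/(Km + [S]), reporting Km as the apparent affinity under calcium-free conditions.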